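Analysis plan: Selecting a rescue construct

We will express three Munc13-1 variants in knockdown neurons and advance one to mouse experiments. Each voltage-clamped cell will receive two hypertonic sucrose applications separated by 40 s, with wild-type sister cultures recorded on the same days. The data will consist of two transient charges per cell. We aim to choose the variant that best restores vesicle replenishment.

The endpoint will be the second-to-first charge ratio relative to wild type. It will not be interpreted as the proportion replenished, because sucrose exposure can approximately double access resistance between applications and attenuate the later response. As this magnitude is uncertain, we will establish it in our cultures.

The essential control will be a resistance reading 100 ms before every application, calculated by dividing a 5 mV hyperpolarizing command by the peak capacitive current. Both readings and their ratio will be tabulated by construct. Exclusion thresholds will be prespecified, and compensation used where stable.

Large currents lose proportionally more, so a variant with small responses could falsely appear best even with equal resistance increases. We will therefore compare amplitudes as well. A sensitivity analysis will rescale each current magnitude I to I/(1 − I × R/V), where R is uncompensated resistance and V is nominal driving force, before steady-state subtraction and integration.

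A variant will advance only if its lead survives this analysis. Otherwise, we will repeat the comparison with currents partly reduced by a slowly dissociating antagonist.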